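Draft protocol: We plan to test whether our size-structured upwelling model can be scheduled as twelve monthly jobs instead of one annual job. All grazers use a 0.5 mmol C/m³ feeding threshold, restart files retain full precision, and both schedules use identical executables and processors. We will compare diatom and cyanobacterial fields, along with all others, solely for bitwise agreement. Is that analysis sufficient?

Comments: Rounding at restart would be the obvious fear, but your files keep full precision.

One threshold does cover unequal consumers here. That can distort competition, probably by overprotecting the small cells best at taking up nutrients, and leave diatoms scarcest. Ecological predictions would call for thresholds scaled to grazer volume.

To mislead you, though, that bias needs a conclusion about the real community. You ask only whether two runs match, and any shortage of diatoms belongs equally to both.

1. Leave the grazing settings alone.
2. Start both schedules from the same state.
3. Compare every field at each month's end.
4. Adopt monthly jobs if all bits agree.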